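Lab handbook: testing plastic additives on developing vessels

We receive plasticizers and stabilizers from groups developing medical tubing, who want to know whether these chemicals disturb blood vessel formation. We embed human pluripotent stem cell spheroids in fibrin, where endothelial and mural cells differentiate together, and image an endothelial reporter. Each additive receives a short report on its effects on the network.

The usual approach is to standardize on one medium, but a chemical can abolish vessels in one medium and spare them in another. Added VEGF and FGF2 favor outward sprouting over assembly inside spheroids while barely changing the final amount of network.

1. Induce with 6 µM CHIR99021 on days 0–2, then remove it, because longer exposure blocks endothelial differentiation.
2. On days 2–12, test every additive both in serum-free basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2, refreshing every three days. This step matters most, since either medium can hide an effect.
3. Give each medium vehicle wells on the same plate, so that every additive has a matching baseline.
4. Image around day 6 for sprouting and on days 12–14 for networks. Score sheets and rounded cells separately, because they also fluoresce.
5. Report effects exceeding control variability in either medium, because a normal result in the other does not cancel them.

Supporting evidence is limited, so first verify that your line forms networks in both media and sprouts more with supplements.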